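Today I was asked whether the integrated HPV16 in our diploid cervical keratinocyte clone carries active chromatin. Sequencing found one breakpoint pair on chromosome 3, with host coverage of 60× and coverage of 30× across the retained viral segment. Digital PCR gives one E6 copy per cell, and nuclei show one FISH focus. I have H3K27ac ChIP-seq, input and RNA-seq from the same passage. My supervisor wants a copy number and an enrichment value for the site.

Most people would begin by assigning all the viral reads to the mapped insertion and dividing ChIP by input. Is there anything here to stop me?

That approach goes wrong when a line has many copies and some lie in a virus-only tandem array. Such an array has only two host junctions, so shallow sequencing can overlook it, and its FISH signal can merge with another. Viral enrichment is then an average over arrays that may behave quite differently.

This clone, however, has one copy per cell. The depth calculation gives 2 × 30 / 60 = 1, and digital PCR confirms it independently. The mapped insertion needs that one copy, which leaves nothing to make another array from. A Southern blot and fiber-FISH would have nothing to apportion, so I'll do the ordinary analysis.

1. I'll align ChIP and input reads to a combined human and HPV16 reference, applying the same quality and duplicate filters to both.

2. I'll check that known active promoters are enriched and that silent regions are not, to establish that the ChIP worked.

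3. I'll scale each library by its total mapped reads and calculate ChIP/input across the retained viral segment, reporting the regulatory region separately. Input already accounts for DNA dosage, so no further copy correction is needed.

4. I'll inspect junction-spanning fragments and the neighboring host DNA to see whether acetylation extends across the boundaries. Reads lying wholly in the flanks also come from the unoccupied homolog, which I'll mention in the legend.

5. I'll quantify E6/E7 RNA and look for virus-host fusion transcripts to relate the mark to expression.

My report will give one viral copy on chromosome 3 and attribute the measured viral enrichment directly to it.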